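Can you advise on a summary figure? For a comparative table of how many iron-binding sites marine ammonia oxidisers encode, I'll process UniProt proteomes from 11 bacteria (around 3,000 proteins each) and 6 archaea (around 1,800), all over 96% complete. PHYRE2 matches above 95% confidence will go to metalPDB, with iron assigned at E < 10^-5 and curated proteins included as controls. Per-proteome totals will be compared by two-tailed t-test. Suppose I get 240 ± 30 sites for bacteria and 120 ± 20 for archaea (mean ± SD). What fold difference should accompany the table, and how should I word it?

PHYRE2 matches each protein to known structures, and the metalPDB step identifies likely iron sites by similarity to characterised ones. Summing these over a nearly complete proteome estimates how many sites that organism encodes. With all proteomes over 96% complete, missing proteins should shift the totals by only a few percent.

The bacteria do encode about 1.7 times as many proteins, which accounts for much of the gap. That would change the figure if you were claiming that their proteins are richer in iron sites, because the densities are roughly 80 and 67 per 1,000 proteins, a ratio of 1.2. Your table asks how many sites each organism encodes, however, and sites in a larger proteome count fully towards that total.

Report a 2.0-fold difference, from 240/120. Suitable wording would be: "The bacterial ammonia oxidisers encoded, on average, twice as many predicted iron-binding sites per proteome as the archaea (240 ± 30 versus 120 ± 20, mean ± SD; n = 11 and 6)."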